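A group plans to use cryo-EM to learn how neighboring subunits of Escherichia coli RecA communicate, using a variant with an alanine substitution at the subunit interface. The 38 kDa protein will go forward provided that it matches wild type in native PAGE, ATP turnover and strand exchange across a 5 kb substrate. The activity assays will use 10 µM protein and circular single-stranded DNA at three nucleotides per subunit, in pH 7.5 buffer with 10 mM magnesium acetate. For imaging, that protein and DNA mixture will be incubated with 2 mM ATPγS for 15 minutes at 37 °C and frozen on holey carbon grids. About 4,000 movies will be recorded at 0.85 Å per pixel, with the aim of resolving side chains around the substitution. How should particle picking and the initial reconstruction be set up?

A 38 kDa monomer would be a very difficult cryo-EM target, but that is unlikely to be what reaches the grid. With magnesium, ATPγS and one subunit per three nucleotides, RecA coats single-stranded DNA as an extended, right-handed helical filament.

Could the interface substitution prevent assembly? The variant proceeds only if it matches wild type in strand exchange across 5 kb, which requires functional filaments, and imaging uses the same protein and DNA concentrations. Replacing ATP with slowly hydrolyzed ATPγS further stabilizes the extended state. Circular DNA imposes some curvature, but short segments can be nearly straight, and classification removes strongly bent ones. Normal activity does not guarantee identical geometry, however, so the symmetry should be refined.

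The expected pitch is about 95 Å with about 6.2 subunits per turn, giving a starting rise of 95/6.2 ≈ 15.3 Å and a twist of 360°/6.2 ≈ 58°. A 384-pixel box spans 384 × 0.85 ≈ 326 Å, enough for several turns.

The data should therefore be processed by helical reconstruction. After motion correction and CTF estimation, trace filaments with a diameter of roughly 110 Å, avoiding crossings and bundles. Extract overlapping segments every three subunits, or 3 × 15.3 ≈ 46 Å, binning initially and keeping each filament's segments in the same half-set. Select straight, detailed 2D classes and estimate the pitch from their layer lines.

Start the 3D reconstruction from a featureless cylinder with the rise and right-handed twist above, using C1 point symmetry because the filament is polar. Let both helical parameters refine, then move to unbinned data, CTF refinement and local refinement of the central few subunits around an interface.

A filament resembling wild type is very likely. A map at 3 to 3.5 Å showing the larger interface side chains is plausible but less certain, depending on ice quality, segment numbers and local order.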